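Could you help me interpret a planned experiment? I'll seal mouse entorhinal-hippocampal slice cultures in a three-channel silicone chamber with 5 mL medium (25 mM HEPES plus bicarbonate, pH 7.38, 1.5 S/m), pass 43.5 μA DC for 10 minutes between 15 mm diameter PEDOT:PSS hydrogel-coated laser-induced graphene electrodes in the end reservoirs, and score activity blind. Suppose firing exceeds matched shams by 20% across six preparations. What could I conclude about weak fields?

The main alternative to a field effect is electrode chemistry. Passing 43.5 μA for 600 seconds delivers 26 mC, or about 15 mC/cm² on each 1.77 cm² electrode. A PEDOT:PSS hydrogel on porous graphene can plausibly handle much of that capacitively. Even if all the charge drove electrolysis, it would yield only about 0.27 μmol of acid or base against 125 μmol of HEPES, shifting bulk pH by less than roughly 0.01. Products such as peroxide would start in the end reservoirs and diffuse only a millimetre or so in ten minutes, making exposure of the slice unlikely in sealed, still medium.

Heating is also too small, since even a few volts would dissipate only about 0.1 mW. Any effects of sealing and handling are shared by the shams.

The field strength depends on geometry, through E = I/(σA). Here it is 29 mV/mm divided by the total conducting cross-section in mm² at the slice. For example, 6 mm² gives about 5 mV/mm, whereas 1 mV/mm requires about 29 mm². The channel dimensions are therefore needed before comparing the dose with human transcranial stimulation.

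Provided the increase is consistent across the six preparations, the reasonable conclusion is that the applied DC field raised firing by about 20% in these cultures. Small membrane polarisations can plausibly do this in an active network. The finding applies to the calculated field strength, orientation and recording period, and does not by itself establish lasting plasticity.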